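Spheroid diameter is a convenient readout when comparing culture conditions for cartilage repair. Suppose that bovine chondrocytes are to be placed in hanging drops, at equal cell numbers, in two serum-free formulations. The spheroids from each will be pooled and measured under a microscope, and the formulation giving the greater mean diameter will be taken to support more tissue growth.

Smaller spheroids may simply mean more spheroids per drop. Mouse embryonic stem cells form several unequal aggregates in serum-free N2B27 drops, but one with serum and LIF, which is reason to check chondrocytes too.

Photograph about ten intact drops per formulation at 48 hours, counting and measuring even the small aggregates. If each holds one, proceed. Otherwise, try allowing for the mean count, k, since diameter scales as k^(-1/3) for equal spheres. Round-bottomed wells, which give single aggregates with the mouse cells, are also worth trying. Rank the formulations only once the counts are known.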